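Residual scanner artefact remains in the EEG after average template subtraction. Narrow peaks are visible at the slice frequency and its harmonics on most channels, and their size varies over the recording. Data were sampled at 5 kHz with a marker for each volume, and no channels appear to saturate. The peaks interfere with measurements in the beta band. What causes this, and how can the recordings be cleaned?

The likeliest cause is timing drift between the EEG and scanner clocks, which misaligns the template. Check the intervals between volume markers.

- If they vary by even one sample, the clocks are unsynchronised or TR isn't a multiple of 0.2 ms. Upsample the raw data tenfold, realign each artefact epoch and subtract again, using FASTR or FACET.
- If they are constant and residuals follow head movement, use a sliding template of about 20 to 30 volumes, restarting after movements.

Then remove remaining residuals with an optimal basis set of three or four components, before downsampling and pulse correction. If peaks survive, exclude about 0.5 Hz either side of each from beta estimates in every condition.

For future recordings, synchronise the clocks and secure the cables against vibration.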